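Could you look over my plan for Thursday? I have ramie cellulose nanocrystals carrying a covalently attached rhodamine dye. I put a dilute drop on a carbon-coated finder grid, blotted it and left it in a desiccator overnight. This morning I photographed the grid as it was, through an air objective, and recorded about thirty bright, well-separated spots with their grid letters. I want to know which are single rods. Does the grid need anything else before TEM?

Take it straight to TEM. Matching becomes a problem when fluorescence is recorded wet, because the crystals can move and clump as the grid dries afterward. That calls for depositing them in about 1% gelatin. Your grid dried before you photographed it, and the dye stayed bright, so your images already show the final positions.

Keep the grid dry, with no rinsing or staining. Find each lettered square at low magnification, confirm the pattern of neighboring particles, and then zoom in to count the rods at each spot.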